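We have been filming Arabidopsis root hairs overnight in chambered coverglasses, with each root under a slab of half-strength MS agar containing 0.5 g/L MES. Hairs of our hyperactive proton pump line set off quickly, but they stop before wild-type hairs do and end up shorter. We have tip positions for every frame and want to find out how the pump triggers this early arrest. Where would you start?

Most people would first cross in a calcium or actin reporter and look for a fault at the tip. That could mean months spent describing a response to acidic agar. An activated pump releases more acid than 0.5 g/L MES can control, and low external pH shortens even wild-type hairs. With stronger buffering, your line may make the longer hairs.

1. Cast standard slabs alongside slabs with 10 mM MES, which is 1.95 g/L anhydrous. Adjust both to pH 5.7 with KOH. Consider matching potassium, since activated lines are sensitive to high levels.
2. Film both genotypes under both slab types at the same age.
3. Follow about ten hairs per group, from several seedlings, until they stop. Allow eight to ten hours, and record rate and duration separately.
4. Measure several hundred final lengths per group from still images, and test the genotype-by-buffer interaction on seedling means.

A deficit that disappears or reverses implicates medium acidification. The 10 mM level is a working value with no established optimum, so if those slabs still acidify, try more MES while checking that wild type grows normally.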